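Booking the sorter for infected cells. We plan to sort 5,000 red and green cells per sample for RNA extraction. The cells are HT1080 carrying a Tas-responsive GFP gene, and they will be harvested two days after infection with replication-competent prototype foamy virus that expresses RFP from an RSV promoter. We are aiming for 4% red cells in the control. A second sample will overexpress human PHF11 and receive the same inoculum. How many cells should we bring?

A quick estimate that treats every red cell as green calls for 125,000 cells, and would deliver only about 500 of the 5,000 you need. Although HT1080 cells are permissive, only about a tenth of those marked by this virus have switched on GFP at two days.

1. Run a pilot on an analyzer. Infect at low multiplicity with your virus and, separately, with one whose RFP is joined to Tas by a 2A peptide. That marker reveals only cells making Tas, so most should be green. Add 10 μM raltegravir at 24 hours to stop spread, and read on days two and four.

2. Interpret the overlap. If it is low only for the RSV virus, use that measured value. If it is low for both, test the indicator by supplying Tas separately. If it is high for both, bring fewer cells. If it climbs by day four, allow for late activation when choosing the sort day.

3. Calculate the input as N = k/(f × p), where k is the number of double positives wanted, f is the red fraction and p is the green share of red cells. With no pilot, take p = 0.1. The control needs 5,000/(0.04 × 0.1) = 1.25 million cells.

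4. Calculate the PHF11 sample separately. With this marker, expect p to fall to about 0.01 and f to fall about threefold. That raises the input thirtyfold, to roughly 38 million cells.

5. Record the RFP titer and the green share for each sample. At low multiplicity, titer is approximately f times the cells present at infection, divided by the inoculum volume. Titer alone would understate the inhibition, most of which appears in the share.

Unless your pilot gives different values, book enough time to run 1.25 million control cells and 38 million PHF11 cells, plus your usual allowance for sorting losses.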